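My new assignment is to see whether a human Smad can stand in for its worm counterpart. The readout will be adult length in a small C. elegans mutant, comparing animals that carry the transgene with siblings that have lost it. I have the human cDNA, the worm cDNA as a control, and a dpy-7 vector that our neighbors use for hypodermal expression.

With that vector, I could blame the human protein for a promoter's failure. Even a worm Smad may restore no length from dpy-7 or rol-6, although both collagen promoters function in the hypodermis. My first choice will be elt-3. Because reports conflict, I will verify that choice with the worm cDNA under both promoters.

Should a hypodermal construct appear inert, I will measure pharyngeally rescued animals with and without it. It may add substantial growth there, and I need to know that before writing off either the protein or the tissue.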